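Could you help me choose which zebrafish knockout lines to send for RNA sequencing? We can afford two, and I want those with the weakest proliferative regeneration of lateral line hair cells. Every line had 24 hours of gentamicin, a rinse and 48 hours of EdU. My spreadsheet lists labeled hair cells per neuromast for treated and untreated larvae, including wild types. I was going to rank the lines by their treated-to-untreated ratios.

Hold the sequencing order, because those ratios may mostly reflect normal growth and noise. Many precursors probably finished DNA synthesis before your rinse, so their descendants escaped labeling. Direct evidence for this is slim, so check whether your wild types regained hair cells without gaining extra label.

Rerun the lines with 500 µM EdU present during the 24 hours of gentamicin, followed by 48 hours in plain medium, alongside EdU-only siblings. Once damaged wild types clearly exceed their controls, rank the knockouts on the new counts and pick your two.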